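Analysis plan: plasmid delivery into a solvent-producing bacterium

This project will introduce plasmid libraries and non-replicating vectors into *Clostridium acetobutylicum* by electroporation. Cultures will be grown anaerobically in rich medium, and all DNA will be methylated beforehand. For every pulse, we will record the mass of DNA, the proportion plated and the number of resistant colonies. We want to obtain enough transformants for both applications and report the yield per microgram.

Customary practice is to harvest near OD600 1 and wash once, but the resulting thousands of transformants per microgram are too few for these applications. Our main change will be to stop growth in early exponential phase, at OD600 0.2–0.25. We will use about five times the usual volume, wash twice in chilled anaerobic electroporation buffer and concentrate 200-fold. Any shortage of cells will be met with more culture, never longer growth. Gains have not been uniform across laboratories, so each batch will be tested with a replicating plasmid, calculating colonies/(µg DNA × fraction plated).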